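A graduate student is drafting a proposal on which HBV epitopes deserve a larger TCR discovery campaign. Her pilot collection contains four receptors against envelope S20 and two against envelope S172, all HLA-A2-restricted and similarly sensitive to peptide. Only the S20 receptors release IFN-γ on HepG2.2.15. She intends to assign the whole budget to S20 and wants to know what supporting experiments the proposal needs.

The failures divide exactly by epitope, and all come from a single line with low envelope expression.

**Question 1. Do these data justify abandoning S172?**

No. S172 receptors can miss HepG2.2.15 yet recognize S-transfected HeLa or infected HepaRG when these carry HLA-A2. Limited antigen combined with modest avidity may be responsible, and cellular background may matter too. S20 responses cannot vouch for another epitope, even in the same protein, and peptide loading skips processing.

**Question 2. Which experiment should precede the budget decision?**

Above all, she should test targets differing in both antigen abundance and origin. Suitable ones are stable HLA-A2 HeLa transiently expressing full-length, epitope-matched S, high-envelope HepG2-SML, and HepG2.2.15, with antigen-free controls for each background. She should dilute TCR-positive effectors from 1:1 to 1:50 and measure IFN-γ and viability, giving hepatoma cultures 72 hours.

A target becomes informative for S172 once either S172 receptor recognizes it specifically. Only failure on such a target justifies rejection for nonrecognition. Reactivity against antigen-free controls also disqualifies a receptor. If neither responds anywhere, she should increase expression and change background again.

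**Question 3. How should she establish which candidates merit investment?**

She should rank survivors within each epitope by function, including purified, transduced CD4 cells to detect coreceptor independence. Multimer staining can mislead either way. Finalists then face infected, differentiated HepaRG with HLA-A2 introduced. Hydrocortisone comes out when T cells go in, and the assay ends around day two because the targets tolerate this poorly. Readouts are IFN-γ, ALT, HBeAg and viral DNA, reported per well because T cell proliferation distorts per-cell values.

Her proposal should acknowledge that this false negative is known from just two TCRs against one epitope. She can probe its cause by varying expression within one background, then comparing backgrounds at matched antigen and HLA levels. None of these models proves presentation in patients.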